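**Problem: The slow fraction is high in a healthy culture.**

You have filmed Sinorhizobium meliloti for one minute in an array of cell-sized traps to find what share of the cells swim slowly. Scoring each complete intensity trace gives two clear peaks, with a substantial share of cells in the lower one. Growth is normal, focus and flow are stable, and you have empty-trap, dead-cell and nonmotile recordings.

The usual first response is to repeat with a fresh culture. That cannot expose a bias caused by the traps, where capable swimmers may spend long stretches moving weakly before recovering. Look inside the existing traces instead.

**Check:** Plot M(t), the standard deviation in a moving five-second window divided by the empty-trap standard deviation. Single cells visiting both high and low levels show that the peaks partly reflect temporary states.

**Fix:** Combine windows with each cell weighted equally. If two modes remain, fit two Gaussians and set a boundary where the weighted curves meet. Label cells persistently slow when over 90% of their windows lie below it, persistently fast when under 10% do, and switching otherwise. These limits are unvalidated, so try others. Report all three fractions, the duration and, separately, time spent slow. Do not filter by the nonmotile control beforehand, as you could lose about half the lower peak.

**Confirm:** The size of the overcount is poorly established, so compare your old and new estimates. Reanalyze shorter clips too. If the persistent fraction is still dropping at one minute, report an upper bound and record longer.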